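Measuring the voltage at which a current reverses is meant to identify the ion carrying it. In tiny tumour-derived immune cells, however, leak distorts that voltage, so insisting on the textbook value would probably exclude many real proton currents. A test designed around ordinary examples can disqualify an entire unusual class.

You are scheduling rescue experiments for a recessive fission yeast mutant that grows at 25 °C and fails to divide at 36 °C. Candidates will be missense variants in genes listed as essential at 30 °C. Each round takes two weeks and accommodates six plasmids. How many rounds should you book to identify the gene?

The timetable depends on whether the list contains the answer.

| Part | Recording | Gene search |
|---|---|---|
| Expected case | Large current | Heat-labile protein |
| Entry rule | Textbook reversal | Missense, essential |
| Excluded case | Tiny current | Protein needed only when hot |

If the cause is in the last row, no number of rounds will find it. Mouse cells can become temperature-sensitive by completely losing a gene dispensable at 37 °C, so allow for an equivalent in this mutant.

Before booking, restore stops, frameshifts and splice variants, and drop the essentiality requirement. Determine which stage of division fails, and rank genes accordingly. Book one round per six good matches, covering both mechanisms. Add time to delete the rescuing gene at 25 °C and test any viable deletion at 36 °C, with and without re-expression.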